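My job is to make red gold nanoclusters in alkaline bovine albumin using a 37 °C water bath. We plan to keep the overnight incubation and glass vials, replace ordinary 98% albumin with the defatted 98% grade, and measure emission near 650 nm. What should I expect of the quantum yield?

We would be changing grades with no overlap. A label fixes only some of a bottle's contents, and results can follow the rest. One lot of the respiration inhibitor antimycin A can stop heart-derived cells dividing while others barely do, for reasons unknown.

Our difference has a name, bound fatty acid, and its direction is known from microwave synthesis: removing it dims the clusters slightly. I suspect a small drop in the bath too, which we could easily blame on handling.

Since fatty acids help, I'll keep ≥98% non-defatted albumin as our default and run it alongside. I'll also split the fresh defatted batch and add 0, 1, 2 and 6 equivalents of palmitic acid at constant ethanol. Six adds about a quarter after microwaving, and this series should show whether that carries over.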